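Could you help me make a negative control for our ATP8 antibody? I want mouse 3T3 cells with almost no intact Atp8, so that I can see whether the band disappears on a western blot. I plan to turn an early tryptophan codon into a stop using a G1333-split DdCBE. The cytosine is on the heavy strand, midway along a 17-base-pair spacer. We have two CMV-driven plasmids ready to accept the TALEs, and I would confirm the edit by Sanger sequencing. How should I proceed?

Put G1333-C on the light-strand TALE and G1333-N on its partner. The reverse edits less, perhaps owing to the enzyme's angle against the helix, and leftover ATP8 would muddy your blot. Two strongly expressed plasmids also scatter mitochondrial edits that target sequencing misses. Join the monomers with T2A and insert the 3′K19 hammerhead ribozyme before the polyadenylation signal. This brings stray editing to background but costs two- to threefold at Atp8. Stable expression for at least four weeks usually restores high editing. Then sequence the whole mitochondrial genome against untreated cells, and blot a clean, nearly homoplasmic line.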